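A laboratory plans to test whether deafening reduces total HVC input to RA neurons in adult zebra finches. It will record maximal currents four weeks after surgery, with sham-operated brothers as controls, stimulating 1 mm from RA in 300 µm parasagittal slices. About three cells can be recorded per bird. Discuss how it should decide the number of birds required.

Sample size depends on the signal and its scatter, and here both depend on how much of a long pathway a thin section captures. Fibers misaligned with a section are lost, in proportions that may vary between preparations. Replication cannot restore them. Missing HVC axons would shrink the currents in both groups, and could obscure a real effect of deafening.

The plane should therefore be settled first. Although HVC and RA are similarly placed relative to the midline, parasagittal slices reportedly lose connections that oblique slices retain, probably by transecting axons. Hemispheres should be mounted dorsal side down on a slope of roughly 26°. As the evidence is sparse, a pilot should compare tilted and flat halves, favoring whichever yields greater maximal evoked currents at similar single-fiber amplitudes. The laboratory should then estimate between-bird variance in that plane, calculate bird numbers from it, and cut both groups identically.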